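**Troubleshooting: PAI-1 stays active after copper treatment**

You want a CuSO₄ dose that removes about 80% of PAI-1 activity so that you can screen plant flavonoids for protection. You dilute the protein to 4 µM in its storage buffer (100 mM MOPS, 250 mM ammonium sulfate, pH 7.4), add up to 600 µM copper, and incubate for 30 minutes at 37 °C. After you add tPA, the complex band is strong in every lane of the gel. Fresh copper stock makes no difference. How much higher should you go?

**Likely cause.** The ammonium sulfate that preserves PAI-1 also suppresses its inactivation by copper. At 250 mM salt, expect to need over 1000 µM copper to halve activity in 30 minutes. At 100 mM, roughly 150 µM should do it.

**Remedy.** Lower the salt before raising the dose.

1. Keep the stock cold in storage buffer until the last moment.
2. Mix 20 µL of 10 µM stock with 30 µL of 17 mM MOPS containing the copper, corrected beforehand to pH 7.4 at 37 °C. This gives 4 µM protein, 50 mM MOPS and 100 mM ammonium sulfate. A slight dilution may not be enough.
3. Repeat the incubation with zero and 5–1000 µM final copper, running storage buffer alongside.
4. Divide each background-subtracted complex band by the incubated copper-free band for its buffer. Plot against log copper and find where 0.20 remains, probably above 150 µM.

These midpoints rest on limited data, so confirm that dilution restores sensitivity after your full cold hold. Count any salt that arrives with the flavonoids.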